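If you worked on plant signalling, you would expect an enzyme with a broken sensor to sit quietly. But put the bacterial enzyme ThsA into leaves with its sensing pocket mutated, and it can switch on, drain the metabolite NAD+ and kill the tissue. The sensor possibly has a second duty, keeping the enzyme shut down.

A fly geneticist might equally expect to cure a mutant by replacing the mutated gene. Where two proteins come from one message, though, the mutation can reduce both, perhaps by destabilising that message. The supposedly cured larvae live but move poorly, and improve when the other protein is restored too.

One case gains an activity and the other loses one, but in each the alteration reaches beyond its advertised effect.

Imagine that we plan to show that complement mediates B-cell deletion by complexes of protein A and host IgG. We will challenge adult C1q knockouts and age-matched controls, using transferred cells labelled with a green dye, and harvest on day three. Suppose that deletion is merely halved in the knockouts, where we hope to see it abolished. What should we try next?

You may want to hunt for a second pathway to explain the remaining half. But have we explained the missing half? Our deletion may also have overreached. As the fly mutation lowers a companion protein, lifelong absence of C1q may change the antibodies from which the complexes are built. The error would run the fly's way, towards extra loss, and we could spend a year on a complement contribution that isn't there. Altered antibodies remain an inference, but supplying IgG can restore full deletion in this strain.

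The next experiment, then, is to provide both genotypes with identical IgG. Checking total concentration cannot replace this, because subclasses differ so much in supporting deletion. Give 1 mg of polyclonal human IgG intraperitoneally, vehicle controls included, a day before transfer. Challenge four hours after transfer and count at 72 hours. If the gap disappears, C1q is not essential under these conditions. If it survives, test complement's role further by depleting it acutely in wild-types.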